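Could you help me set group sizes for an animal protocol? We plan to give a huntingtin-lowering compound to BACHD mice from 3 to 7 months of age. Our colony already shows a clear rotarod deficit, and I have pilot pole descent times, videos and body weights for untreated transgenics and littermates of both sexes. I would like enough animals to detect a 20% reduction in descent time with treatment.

The usual calculation treats a shorter time as a benefit, but that could power your study to detect worsening. Despite their rotarod deficits, BACHD mice can descend faster than wild-types from 2 to 12 months, as can young N171-82Q mice. An effective compound might slow yours down.

Laboratories disagree on the direction, so begin with a two-sided genotype comparison of your pilot times. Count slides and falls in the videos, then repeat the comparison on controlled descents, reporting exclusions by genotype.

Next, replace the 20% target with movement toward wild-type values. Make rotarod latency or beam slips the primary endpoint, and keep descent time secondary, interpreted with its errors.

For 80% power at a two-sided alpha of 0.05, you need about n = 16σ²/(fΔ)² mice per group. Here σ is the pilot standard deviation of your chosen endpoint, Δ is its genotype gap and f is the fraction you hope to rescue. Closing half of a gap of 1.5 standard deviations takes about 29 per group. Calculate each sex separately, because pooling can inflate variance.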